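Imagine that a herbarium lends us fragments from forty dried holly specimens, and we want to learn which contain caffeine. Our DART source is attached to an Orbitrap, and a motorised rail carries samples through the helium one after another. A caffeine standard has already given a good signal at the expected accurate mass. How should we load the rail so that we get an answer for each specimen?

Most people would grip each fragment bare in the rail's tweezers, where it can singe and flake into the inlet. One specimen's debris may then supply the next one's caffeine. High resolution cannot help, because the stray caffeine has exactly the right mass.

So we give every specimen a porous wrapper that keeps flakes in and lets molecules out. Put on gloves, halve a 7 cm circle of filter paper by folding, and fold again. Place 10 mg at the bottom of that cone and clamp it closed. Have the rail stop each loaded tip on the gas axis, at identical height, with the holder outside the jet.

Begin with a 3 cm gap, positive ions, helium at 3 L/min and 350 °C, a 50 V grid and a 30-second stop. Going beyond 400 °C or a minute risks damaging paper and leaf.

Experience with this comes from one instrument, so test ours. A known positive should exceed three times the noise in three runs, interspersed empty cones should stay clear, and the interface should show no specks.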